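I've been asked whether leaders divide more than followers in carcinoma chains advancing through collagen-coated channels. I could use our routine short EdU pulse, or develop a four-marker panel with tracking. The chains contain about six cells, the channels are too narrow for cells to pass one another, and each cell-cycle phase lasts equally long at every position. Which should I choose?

I'd be letting one stage speak for a later one, which fails if the stages are distributed differently. In open 3D strands, cells can replicate behind and overtake during G2, so leaders may divide most with the least EdU, while two-colour FUCCI hides the opposing gradients by adding them. Reports are mixed, and in an open gel I would check.

But that requires overtaking, which these channels prevent. A cell that replicates as leader will divide as leader, and equal phase lengths make the labelled fractions comparable. I'll pulse with EdU for 30 minutes, fix immediately, and compare leaders with followers across independent devices.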